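Watch human U2OS cells dividing sluggishly under the FUCCI-4 cell cycle reporters, and you might decide that they are naturally slow. But one of the four fluorescent labels, a modified histone, can itself hold back proliferation, possibly by upsetting chromosome packaging. The other three can track the stages between divisions without it.

A label can also make something abnormal look normal. Yeast researchers follow clumps of the prion protein Sup35 with a tagged fragment of it. That fragment can abolish the size difference caused by a mutation, perhaps by attracting the machinery that breaks clumps apart. In each case, an addition meant only to reveal events takes part in them.

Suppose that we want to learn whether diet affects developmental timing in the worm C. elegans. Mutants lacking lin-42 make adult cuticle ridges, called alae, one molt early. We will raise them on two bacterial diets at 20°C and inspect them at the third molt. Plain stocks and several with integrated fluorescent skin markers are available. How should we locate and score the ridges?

Choosing a marker would put foreign material into the tissue being judged, in every group at once, leaving nothing to expose its influence. Like the histone, it could alter timing, and like the yeast fragment, it could conceal a mutation. With few ridges left on either food, we might wrongly declare diet irrelevant.

That danger is real for the standard marker, scm::gfp, which takes early alae from nearly universal to rare in these mutants. Another, mlt-10::gfp, also suppresses strongly, while an elt-5 mCherry marker does not. The reason is unsettled, so a frequency from one strain cannot be assumed for another.

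Use the plain stock and differential interference contrast optics, which show ridges without a label. Hatch eggs sparsely onto food, and record absent, partial and complete alae. If fluorescence proves necessary, try elt-5 first, checking it against unmarked mutants on both diets.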